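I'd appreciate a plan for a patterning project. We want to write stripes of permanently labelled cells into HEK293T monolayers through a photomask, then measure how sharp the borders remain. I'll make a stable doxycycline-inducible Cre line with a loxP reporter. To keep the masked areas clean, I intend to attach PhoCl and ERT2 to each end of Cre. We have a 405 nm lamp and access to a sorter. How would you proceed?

I'd cage only the C-terminus. In cells like yours, the two-ended version can change colour under the lamp without detectable recombination, leaving you with clean gaps and no stripes. Why it does so is unsettled.

Make Cre-PhoCl-ERT2-ERT2, keeping Cre full length and its N-terminus free, with a flexible seven-residue glycine-serine linker between the ERT2 domains. One cut removes the pair, and light-driven recombination with this design is established in HEK293T.

You will get some labelling under the mask. With strong expression, stripes would have at best about twice the labelled fraction of the gaps. Sort for dim cells before installing the reporter, and begin a doxycycline titration at 2 and 10 nM.

As a starting schedule, induce for about 24 hours, refresh the medium, and give three 30-second pulses at 0.5 mW/mm², four hours apart, keeping the mask aligned. Confirm red immediately. Score on day five or six after induction, alongside doxycycline-only and constitutive Cre controls.

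Lower expression thins the stripes' labelling too, so pick the lowest dose that still draws a measurable border.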